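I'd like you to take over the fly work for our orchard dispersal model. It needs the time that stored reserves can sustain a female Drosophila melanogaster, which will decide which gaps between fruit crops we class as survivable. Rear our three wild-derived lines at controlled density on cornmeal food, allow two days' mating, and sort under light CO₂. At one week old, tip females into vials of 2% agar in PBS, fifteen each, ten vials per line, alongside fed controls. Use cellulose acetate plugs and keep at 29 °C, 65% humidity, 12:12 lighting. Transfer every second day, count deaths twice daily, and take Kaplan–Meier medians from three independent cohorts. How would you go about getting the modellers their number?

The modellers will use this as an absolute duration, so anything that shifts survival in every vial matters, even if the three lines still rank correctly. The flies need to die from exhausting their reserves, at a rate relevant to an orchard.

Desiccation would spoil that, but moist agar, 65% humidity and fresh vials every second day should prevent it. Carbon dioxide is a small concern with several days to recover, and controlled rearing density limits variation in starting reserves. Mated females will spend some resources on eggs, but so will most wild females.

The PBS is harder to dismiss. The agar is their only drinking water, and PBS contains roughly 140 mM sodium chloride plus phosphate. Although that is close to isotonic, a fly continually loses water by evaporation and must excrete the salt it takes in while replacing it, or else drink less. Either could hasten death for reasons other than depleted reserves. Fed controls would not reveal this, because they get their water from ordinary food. Every cohort would share the error, and survivable gaps could be classed as lethal.

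Would plain water settle it? The aim is to withhold only energy, yet water agar withholds minerals too, and PBS supplies no trace metals. I cannot work out from principles whether that matters over a few days. What a small amount of experimental evidence suggests is that flies, especially females, can last days longer on the mineral and buffer base of the chemically defined holidic diet than on PBS. The cause remains unknown, and the evidence against water agar is thinner. A side-by-side run would reveal the problem in these lines, since flies with the same reserves should last equally long if reserves alone set the limit.

I would therefore use 2% agar with the holidic salts, trace metals and buffer and none of its other nutrients. In the first cohort I would add vials of PBS agar, water agar and pH-matched mineral agar lacking acetic acid, to exclude the buffer's few calories. Keep the other conditions, count until all the starved flies have died, and report medians from the longest-sustaining medium. The number applies to that medium at 29 °C, since reserves burn more slowly in cooler weather.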